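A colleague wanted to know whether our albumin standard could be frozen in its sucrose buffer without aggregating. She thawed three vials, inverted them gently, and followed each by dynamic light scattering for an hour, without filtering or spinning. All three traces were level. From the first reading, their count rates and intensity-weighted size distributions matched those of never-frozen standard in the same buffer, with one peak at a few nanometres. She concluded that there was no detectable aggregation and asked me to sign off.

Large particles scatter far more light than the same mass of dissolved protein, so they dominate a reading whenever they are present. This can make a steady signal after thawing deceptive. If micron-sized clumps formed in the freezer and then stopped growing, the line stays level even though little protein remains dissolved. When steadiness is the only evidence, recovery has to be established by centrifuging and assaying the supernatant.

Her evidence includes the match to never-frozen material. Clumps left over from freezing would have raised the count rate and appeared prominently in the first intensity-weighted distribution. She mixed the vials and removed nothing, and any substantial loss through settling would have left less albumin to scatter, pulling the count rate below the reference. Neither sign is present, so there is no stalled population of aggregates behind these traces.

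Her conclusion is sound, and I signed it off as written. She can go on freezing this standard in the same buffer, with the usual scattering check on new batches.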